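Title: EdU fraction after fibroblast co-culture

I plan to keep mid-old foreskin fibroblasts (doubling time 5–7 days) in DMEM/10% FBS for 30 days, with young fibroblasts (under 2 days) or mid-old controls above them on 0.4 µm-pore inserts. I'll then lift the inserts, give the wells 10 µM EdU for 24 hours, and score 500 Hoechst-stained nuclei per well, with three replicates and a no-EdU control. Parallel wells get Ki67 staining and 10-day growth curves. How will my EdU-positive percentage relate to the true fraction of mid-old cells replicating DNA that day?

Let's start with whose nuclei we are counting. Young fibroblasts reaching the lower well could outgrow the mid-old cells over 30 days and inflate the result. However, fibroblasts can't migrate through 0.4 µm pores, and we lift the inserts before labelling. Barring a torn membrane or a spill during seeding, we are scoring only mid-old cells.

Next, could we miss cells that are replicating? DMEM contains no thymidine, serum supplies little competition for 10 µM EdU, and even a short stretch of S phase gives a clear signal. EdU can slow later cycling, but by then the affected cell is already labelled. With the no-EdU wells setting our background, we should classify nearly every nucleus correctly.

Now let's draw the 24-hour window. A cell that labels and then divides gives us two positive nuclei, so it matters which population our fraction describes. At a six-day doubling time, 100 cells become about 112. As a rough estimate, 16 of the original cells pass through some S phase and 10 of those divide before fixation, giving 26 positives among 112, or 23%. All 26 really contain DNA made that day, although they came from 16% of the starting cells. Any EdU-induced delay of mitosis narrows that gap, and with similar S and G2 durations, it won't create or reverse a difference between our groups.

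So we should expect the percentage to track mid-old replication faithfully in both conditions, giving the fraction of cells present at fixation whose DNA was replicated during the preceding day. Counting 500 nuclei gives a standard error of roughly two percentage points per well. We should report it as a 24-hour labelling index, which by definition runs above the fraction of starting cells that replicated or the fraction in S phase at any one moment.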